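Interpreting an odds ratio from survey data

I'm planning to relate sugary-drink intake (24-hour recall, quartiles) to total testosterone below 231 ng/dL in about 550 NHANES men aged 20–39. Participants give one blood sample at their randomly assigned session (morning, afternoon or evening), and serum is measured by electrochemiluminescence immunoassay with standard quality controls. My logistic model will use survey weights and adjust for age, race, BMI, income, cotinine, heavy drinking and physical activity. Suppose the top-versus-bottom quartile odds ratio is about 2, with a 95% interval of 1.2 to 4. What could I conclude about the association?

Testosterone in young men peaks in the morning and falls by roughly a quarter by evening, so a single later sample is more likely to read below 231 ng/dL. Your model omits sampling time, which raises the question of whether the daily rhythm could produce the association. For that to happen, heavy consumers of sugary drinks would have to be concentrated in the later sessions. Because sessions are randomly assigned, the intake quartiles should have a similar mix of times. The rhythm therefore adds noise to who is classed as low, which would tend to weaken an association and is an unlikely source of a doubling in odds.

You could conclude that, among US men aged 20–39, those in the top quartile of reported intake have about twice the odds of low measured total testosterone as those in the bottom quartile, after adjustment for your listed covariates. The interval excludes 1, so the association is statistically significant at the 5% level, provided the variance estimate uses the survey's strata and clusters. Its size is imprecise, with the data compatible with anything from about 20% higher odds to four times the odds.

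Describe the outcome as low testosterone on one measurement, since diagnosing hypogonadism requires symptoms and repeat morning samples. Report it as a positive, adjusted, cross-sectional association, which by itself does not establish that the drinks lower testosterone.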